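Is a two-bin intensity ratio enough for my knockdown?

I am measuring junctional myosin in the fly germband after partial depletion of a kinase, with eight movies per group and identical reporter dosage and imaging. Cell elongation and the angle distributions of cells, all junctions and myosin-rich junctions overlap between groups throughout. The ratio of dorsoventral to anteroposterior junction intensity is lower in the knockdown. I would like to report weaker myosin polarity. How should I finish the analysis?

Yes, your ratio is suitable. Such ratios mislead when one group's tissue is pulled or deformed differently, turning its bright junctions closer to the scoring axis. That group then appears more polarised without having recruited anything, and you need each cell's direction-independent amplitude to tell strength from alignment.

Your angle distributions overlap throughout, including those of the myosin-rich junctions. Any loss of score from misalignment is therefore shared by both groups and does not explain the gap. You can carry on in the ordinary way.

1. Line up the recordings at the beginning of germband extension. Verify this with a developmental landmark that the knockdown does not affect, so that a general delay is not read as weaker polarity.
2. Subtract background and measure mean intensity along each junction. Summed intensity would favour longer junctions.
3. Apply the same bins to every movie, for example within 30° of the dorsoventral axis and within 30° of the anteroposterior axis.
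4. For each embryo and time point, divide the dorsoventral mean by the anteroposterior mean. A value of one means that neither class is favoured.
5. Plot the time courses, and summarise each embryo over a window chosen on biological grounds. Report the group difference and its confidence interval, with eight replicates per group.
6. Show the two class means as well. A lower ratio can reflect less myosin on dorsoventral junctions or more on anteroposterior ones.

If the interval supports a reduction, you can write that the knockdown weakens myosin planar polarity. Put your angle histograms in the supplement so that readers can see why the ratio is fair.

Reports disagree about how tissue forces affect myosin in different settings, so look at those histograms afresh when you try another perturbation. This dataset needs no more elaborate score.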